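On the conjunctiva of healthy, anaesthetised cats, at least one small, soft flocked swab yields more amplifiable host DNA than a cervical cytology brush. The advantage averages about 2.5 qPCR cycles, or roughly five to six times more DNA, although it is small or absent in some cats. Brushes are a common choice, and it is tempting to assume that the stiffer device gives more material. Choosing on that assumption can cost most of the host DNA you could have had.

**What should I use?**

Collect feline conjunctival samples for PCR with a small flocked swab (Copan FLOQSwab) instead of a cervical brush. A workable recipe is to store it dry at −20 °C and extract with the Maxwell 16 Buccal Swab LEV kit into 50 µL. The swab is also reportedly easier to handle and more comfortable for the cat.

**Does this mean that softer devices collect more cells?**

It means only that a stiffer device need not yield more DNA. These devices also differ in size and construction, so softness cannot be singled out. The swab may collect more cells, through its design or the way it is applied, but that is unproven. The brush could instead collect as many cells and lose them in an extraction designed for swabs. A smaller brush or a different protocol could narrow or reverse the gap.

**Will I detect more infections?**

Flocked swabs do detect chlamydial infection in cats with conjunctivitis, but whether they detect more infections than brushes is unproven. The advantage is in host DNA from uninflamed, Chlamydiaceae-negative eyes, and it may not carry over to inflamed eyes, infected cats or awake patients. Compare the devices in infected animals before claiming better diagnostic sensitivity.

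**What if my devices, extraction or species differ?**

Start with a flocked swab, but check it against your brush. In about 8 to 10 healthy animals, randomly assign one device to each eye, keeping strokes and contact time fixed. Run your usual extraction and a qPCR for a single-copy host gene, such as albumin. Compare cycle thresholds (Ct) within each animal, since values span about seven cycles between cats. This can reveal a gap near 2.5 cycles, but not a small one.

If the swab gives clearly lower Ct values, adopt it for DNA yield. If it does not, keep the brush where it yields clearly more and animals tolerate it, and otherwise choose on handling and welfare.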